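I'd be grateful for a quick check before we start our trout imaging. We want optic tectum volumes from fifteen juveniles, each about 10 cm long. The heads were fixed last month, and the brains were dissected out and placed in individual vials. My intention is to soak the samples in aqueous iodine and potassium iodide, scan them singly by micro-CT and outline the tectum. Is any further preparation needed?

Your plan can go ahead as written. Extra dissection is called for when a whole head is stained, because the eye lenses concentrate iodine and can throw beam-hardening shadows over the brain. Your vials contain only brains, so no lens will be in the beam.

Stain one first and scan it at intervals until the interior has filled in and the tectal borders are distinct. Check early, as exposed tissue stains faster than a head. Then treat the others identically, recording widths before and after to report shrinkage.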